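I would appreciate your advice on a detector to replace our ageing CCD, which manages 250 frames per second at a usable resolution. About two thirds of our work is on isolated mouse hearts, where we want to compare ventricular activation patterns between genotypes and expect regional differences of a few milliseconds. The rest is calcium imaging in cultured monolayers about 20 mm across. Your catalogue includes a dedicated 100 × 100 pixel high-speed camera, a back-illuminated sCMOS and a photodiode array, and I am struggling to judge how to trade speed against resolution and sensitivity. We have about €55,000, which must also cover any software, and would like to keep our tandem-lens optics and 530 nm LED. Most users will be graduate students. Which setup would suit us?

I would choose the dedicated 100 × 100 high-speed camera, provided the complete quote fits your budget. Mouse ventricles activate within several milliseconds, so you need at least 1,000 to 2,000 frames per second, plus deep pixel wells to resolve small voltage signals on a bright background. Higher rates help reveal two-phase upstrokes, which can make the thin right ventricle appear 1 to 2 ms late when timed at half amplitude. Purpose-built mapping software will also help your students, and should offer timing by steepest rise, which reduces that error.

A 10 mm field gives you 100 µm per pixel for hearts. A 20 mm field gives 200 µm, ample for monolayer calcium waves at 100 to 200 frames per second. Your LED suits RH237, di-4-ANEPPS and Rhod-2, though not Fluo-4. The tandem optics should carry over, but check the mount and sensor size, since the two fields may require a lens swap.

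The sCMOS is better if your monolayers are dim or you need finer detail, and it is my fallback if the dedicated system costs too much. Confirm that it reaches at least 1,000 frames per second when cropped, and allow for rolling shutter skew. I would skip the photodiode array, whose coarse sampling would blur regional patterns.

Before ordering, request a quote covering the computer, analysis licences, triggering and adapters. Then have a student run a demonstration on your rig, using one heart and your dimmest monolayer.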